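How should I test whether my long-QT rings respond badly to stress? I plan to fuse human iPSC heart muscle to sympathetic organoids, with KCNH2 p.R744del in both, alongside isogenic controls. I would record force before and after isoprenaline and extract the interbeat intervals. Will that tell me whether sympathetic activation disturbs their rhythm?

Your rings contain neurons, and isoprenaline bypasses them. In this model it speeds beating without irregularity, whereas nicotine under atropine, used to stimulate the neurons, turns mutants irregular and leaves controls regular.

Give both genotypes 30 µM nicotine under 100 nM atropine and, separately, 1 µM isoprenaline. Compare the standard deviation of intervals with baseline and between genotypes. Repeat the nicotine challenge on neuron-free mutant rings, suspecting a direct drug effect only if they exceed their own resting irregularity. Don't rule out sympathetic triggering on isoprenaline alone.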